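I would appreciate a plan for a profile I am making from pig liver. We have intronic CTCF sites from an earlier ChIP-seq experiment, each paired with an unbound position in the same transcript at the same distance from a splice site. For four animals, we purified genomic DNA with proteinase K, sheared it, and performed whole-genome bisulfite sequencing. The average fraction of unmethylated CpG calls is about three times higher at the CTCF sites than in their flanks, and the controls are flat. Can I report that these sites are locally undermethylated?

Yes, provided that the ordinary quality checks hold, you can use the comparison you have already set up.

Averaged peaks at CTCF sites deserve suspicion when the signal is a read count from fragmented chromatin, as in ChIP-seq. Those sites can yield extra DNA before immunoprecipitation, so the counts must be compared with matched input. You removed the proteins before shearing, and your signal is a fraction of the calls at each position. Uneven release of chromatin fragments cannot create your peak, and you need no input library.

1. Trim adapters and any read ends with biased methylation calls. Align with a bisulfite-aware program, keep uniquely mapped reads, and remove duplicates for each animal.

2. Check conversion using an unmethylated spike-in or, failing that, non-CpG cytosines. Aim for about 99% or better.

3. Count overlapping mates only once, and exclude CpGs that overlap known variants, since a C-to-T variant can look like an unmethylated base.

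4. In each bin, sum the methylated calls, M, and unmethylated calls, U. Plot U/(M + U) for the CTCF sites and the controls, keeping the animals separate. Use wider bins where calls are scarce.

5. Fix a central window and two flanks. For each animal, subtract the flank fraction from the central fraction, and then subtract the corresponding difference at the controls.

6. Report the mean of those four values with a confidence interval, treating the animal as the replicate.

7. View a heat map of individual sites, and repeat the summary without CpG islands to see how general the pattern is.

If the animals agree, state that the CTCF sites are locally undermethylated relative to their flanks and matched positions. The profile does not tell you whether binding lowers methylation or low methylation permits binding, so describe it as an association.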